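A photosynthesis researcher would naturally assume that when extra EDTA stops accelerating cyanobacterial membranes, its full benefit has been reached. But while EDTA relieves a brake by removing part of ATP synthase, it also detaches light-harvesting antennae. In dim light, the opposing effects produce a false plateau.

An immunologist might equally trust Accutase, an enzyme mixture with a gentle reputation, to free macrophages from a dish unchanged. Prolonged warm exposure nevertheless reduces the signal from the surface marker CD11b, probably by digesting it. Both treatments apparently reach past their targets to something exposed.

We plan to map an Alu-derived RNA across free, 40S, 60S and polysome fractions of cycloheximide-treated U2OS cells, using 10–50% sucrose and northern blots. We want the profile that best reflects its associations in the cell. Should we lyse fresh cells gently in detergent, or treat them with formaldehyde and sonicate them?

Once again, a peripheral component must withstand processing, which removes vulnerable parts before it harms the core.

| Role | Membranes | Macrophages | Gradient |
|---|---|---|---|
| Treatment | EDTA | Digestion | Lysis and spin |
| Part at risk | Antennae | CD11b | Bound RNA |
| False reading | Little gain | Scarce marker | Free RNA |

Even gentle lysis may therefore understate association. Unlike antennae, the RNA cannot usefully be restored afterwards, because its original position is the question.

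Choose fixation, and expect to need much more than polysome protocols normally use.

- Start near 2% formaldehyde for 10 minutes at room temperature, a figure based on one RNA.
- Quench, add detergent and sonicate on ice, which fixed polysomes survive.
- Compare 0, 0.5, 1, 2% and one higher dose, accepting broader peaks.
- Keep the dose where the RNA's ribosomal share plateaus, or the highest giving efficient lysis.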